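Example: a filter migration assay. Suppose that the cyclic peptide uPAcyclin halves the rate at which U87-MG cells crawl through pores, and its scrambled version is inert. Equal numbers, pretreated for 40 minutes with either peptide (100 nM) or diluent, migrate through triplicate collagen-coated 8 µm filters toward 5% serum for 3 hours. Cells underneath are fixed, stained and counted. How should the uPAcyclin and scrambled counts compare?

A filter assay counts the cells that finish a journey within a fixed time. Cells settle on the collagen, attach, and squeeze through the 8 µm pores toward the serum. In a short run, while most of them are still on top, the number reaching the underside roughly tracks the rate of crossing. The diluent wells set the baseline, and the scrambled peptide shows whether the same amino acids in a different order have any effect.

Could a lower count instead reflect fewer cells being available, because the peptide slows division or kills them? U87-MG cells take roughly a day and a half to double, and the whole exposure lasts only 3 hours and 40 minutes. Even a complete halt to division would change cell numbers by only about 7%, far short of a twofold difference. For death to account for it, 100 nM peptide would have to kill or disable about half the cells within those few hours, and nothing here suggests such acute toxicity. Growth and survival can matter in an assay lasting a day or two, but they do not change this prediction.

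The uPAcyclin filters should therefore carry about half as many cells on their undersides as the scrambled filters, and the scrambled filters should match the diluent control. For illustration, if diluent gives 200 cells per field, expect about 200 with scrambled peptide and about 100 with uPAcyclin, with ordinary scatter among the triplicates. Expressed relative to diluent, that is about 100% for the scrambled peptide and 50% for uPAcyclin, reflecting sequence-specific inhibition of migration.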